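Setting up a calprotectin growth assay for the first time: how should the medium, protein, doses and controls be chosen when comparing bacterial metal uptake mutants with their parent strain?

I'd start with 38% tryptic soy broth and 62% calprotectin buffer (20 mM Tris pH 7.5, 100 mM NaCl, 3 mM calcium chloride, 5 mM mercaptoethanol), since tight metal binding needs calcium. Stick to one broth lot. Chelex-treated defined medium is better for controlling individual metals.

Use one batch of tag-free wild-type protein in single-use aliquots, at 0, 60, 120, 240, 480 and 960 µg/ml. Dilute matched overnights 1:100 into 100 µl, shake at 37 °C and follow OD600 for 8 to 12 hours, filling the outer wells with water.

Include uninoculated blanks, a complemented mutant and metal add-back. Interpret binding-site mutant proteins separately, if available. Zinc-only calprotectin can overstate AdcA's importance in S. aureus, probably because the metals it leaves free hinder zinc uptake through the metallophore staphylopine.

Run triplicates on three days and normalize each strain to its untreated growth. Differences usually show best where the parent is only partly inhibited.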